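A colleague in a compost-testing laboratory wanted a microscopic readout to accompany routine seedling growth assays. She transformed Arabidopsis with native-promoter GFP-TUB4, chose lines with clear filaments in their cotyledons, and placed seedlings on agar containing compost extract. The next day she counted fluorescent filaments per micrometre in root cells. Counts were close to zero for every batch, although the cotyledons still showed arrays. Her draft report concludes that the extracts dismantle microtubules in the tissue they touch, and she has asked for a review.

Counts like these arise when tagged tubulin is made but fails to enter the polymer. Free fusion protein lights up the cytosol, while microtubules built from the plant's own tubulin remain unseen. Wild-type GFP-TUB4 behaves this way in Arabidopsis roots without any treatment, even as it labels the shoot. The images therefore cannot yet say anything about compost.

She should first image untreated roots and stain both treated and untreated roots with an anti-tubulin antibody. Stained arrays in cells with diffuse GFP would indicate poor incorporation. Arrays missing only after treatment would indicate real loss.

For a live assay, the essential repair is to substitute alanine for Thr166, which gives strong labelling in roots. Picking other wild-type transformants is unlikely to help, and switching to 35S would impair the very growth she is testing. I recommend the following procedure.

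1. Introduce T166A into the complete TUB4 cDNA, taking tubulin's starting methionine as residue 1. Other phosphosite substitutions, including T166D, will not serve.

2. Express it with N-terminal GFP from about 1.5 kb of TUB4 upstream sequence. An ordinary fusion vector is adequate.

3. Select among approximately ten independent lines by viewing untreated roots, in the cell type used for the assay. Filaments should stand out from the cytosol much more clearly than in her original material.

4. Establish a baseline by dividing the filaments intersecting a line across the cell by that line's length, and match the GFP peaks to antibody signal.

5. Test elongation, skewing and cell-file twisting beside untransformed roots, since the reported absence of growth defects rests on qualitative observation.

6. Repeat the exposures with extract-free controls, and confirm any loss of filaments by staining.

That last confirmation matters because T166A removes a possible regulatory site and could alter responses that involve tubulin phosphorylation. Any claim about shrinkage or catastrophe rates would also need an independent marker. If she extends the assay to cress or barley, she must test the substitution afresh, because conservation of the residue does not guarantee the same benefit.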